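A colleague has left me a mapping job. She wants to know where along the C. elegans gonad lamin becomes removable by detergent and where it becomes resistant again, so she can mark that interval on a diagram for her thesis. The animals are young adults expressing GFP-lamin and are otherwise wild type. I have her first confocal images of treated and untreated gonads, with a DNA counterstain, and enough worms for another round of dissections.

These images arise because the lamina loosens at meiotic entry, allowing Triton to wash lamin out of early meiotic nuclei while mitotic nuclei keep theirs. Fixation preserves what remains, leaving a dim stretch between two brighter regions.

Could that pattern mislead me? It could if I were using it to declare a partial phosphorylation mutant normal. Residual phosphorylation may allow washout even though lamin fails to shift inward, and I would then need rim-to-interior ratios from untreated gonads. But these worms have wild-type sites and kinases, and she is asking about extractability itself. The standard extraction assay is the right tool.

First, I'll dissect a fresh batch and give half the gonads five minutes in 0.5% Triton X-100 in PBS. The rest will sit in PBS alone. Both sets get ten minutes in 2% formaldehyde, a wash, and the DNA stain, and I'll image them within a day at matched settings.

Next, I'll stage the nuclei by their DNA, marking the mitotic region, the crescents of the transition zone, and pachytene. That keeps my staging independent of the signal I am measuring.

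Then I'll measure background-subtracted mean rim intensity at each nucleus's equator and express it as a percentage of the mitotic mean in the same gonad. I'll plot those percentages against cell rows from the distal tip, making one curve per gonad.

I expect the treated curves to fall at meiotic entry and recover by mid-pachytene. The untreated curves will show how much of any dip was present before detergent. If the treated gonads show no extra loss, or their mitotic rims vanish too, I'll check the solution and timing and repeat the preparation.

Finally, I'll apply one boundary rule to every curve and give her the start and end positions with their spread across gonads. She can label that interval as detergent-sensitive.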